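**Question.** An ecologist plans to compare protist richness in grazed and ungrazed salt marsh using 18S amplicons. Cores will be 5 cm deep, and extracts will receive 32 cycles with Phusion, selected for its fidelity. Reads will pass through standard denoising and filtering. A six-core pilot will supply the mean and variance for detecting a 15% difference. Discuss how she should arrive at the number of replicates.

**Model answer.** The calculation trusts a measurement whose tool was selected on just one type of error. Excelling on one type is no guarantee about a second, and whichever escapes correction enters the estimates as though it were real.

Fidelity concerns wrong bases, but a mixture of related genes also yields chimeras, when incomplete copies finish on another template. In bacterial 16S V4 work, Phusion can give around eight times the chimeras of AccuPrime despite half the base errors, for unknown reasons. For 18S this is only a suspicion. If it holds, pilot richness will be inflated and its variance may be distorted, and extra cores won't remove the bias.

She should therefore compare enzymes on measured chimeras before the pilot, since fidelity cannot rank them, and callers miss many chimeras whereas denoising clears most substitutions. She should amplify a protist mock of known sequences with Phusion, KAPA HiFi and AccuPrime, at 32 cycles and below, and count reads that fit a two-parent hybrid at least three bases better than any reference. After weighing that percentage with denoised errors and yield, she can run the pilot under the chosen conditions and calculate replication from it.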